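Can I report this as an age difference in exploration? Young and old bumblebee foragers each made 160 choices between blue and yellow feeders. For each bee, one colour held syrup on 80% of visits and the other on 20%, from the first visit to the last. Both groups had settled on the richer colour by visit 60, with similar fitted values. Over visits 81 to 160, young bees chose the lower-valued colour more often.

Data like yours arise when an animal learns which option pays better, settles on it, and still samples the alternative now and then. Rewards build up the better option's value, and repetition builds a habit of choosing it. A visit to the poorer option goes against both, which is why it is a reasonable sign of exploration.

That reading becomes unsafe when the payoffs are reversed. The values then switch order well before the habit fades, and an animal that merely sticks with its earlier preference is scored as exploring.

Your feeders kept the same odds throughout, and you scored visits after the bees had settled on the richer colour. There is no former favourite sitting in the lower-valued position, so yes, use the ordinary reading.

For each bee, count choices of the colour with the lower pre-choice value over visits 81 to 160. Compare ages with a binomial mixed model, allowing for bee and colony, and report the difference with its interval. Define exploration in your methods as sampling the lower-valued colour.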